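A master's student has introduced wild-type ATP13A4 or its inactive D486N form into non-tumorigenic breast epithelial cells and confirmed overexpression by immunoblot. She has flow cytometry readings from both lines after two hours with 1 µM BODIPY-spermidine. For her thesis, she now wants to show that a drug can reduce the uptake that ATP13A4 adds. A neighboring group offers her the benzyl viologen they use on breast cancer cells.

Question 1: What should she expect from the borrowed compound?

Answer: Fluorescence will probably stay near vehicle levels. Inhibiting a cancer line's native uptake does not guarantee inhibiting uptake from overexpressed ATP13A4.

Question 2: Which treatment should she choose?

Answer: She should add 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, 30 minutes ahead of the probe, because it competes as a substrate.

Question 3: How can she confirm her choice?

Answer: With evidence limited to one overexpression background, she should test both drugs against vehicle. A useful blocker lowers wild-type fluorescence and leaves D486N essentially unchanged.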